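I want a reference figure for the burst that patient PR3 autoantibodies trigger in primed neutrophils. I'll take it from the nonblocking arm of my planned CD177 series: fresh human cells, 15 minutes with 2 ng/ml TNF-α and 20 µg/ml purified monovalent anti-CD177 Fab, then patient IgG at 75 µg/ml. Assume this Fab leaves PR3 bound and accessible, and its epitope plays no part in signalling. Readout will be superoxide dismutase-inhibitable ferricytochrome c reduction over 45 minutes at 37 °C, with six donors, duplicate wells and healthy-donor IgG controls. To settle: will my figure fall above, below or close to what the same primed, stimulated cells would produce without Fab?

The comparison turns on whether the Fab does anything to the cells besides occupying CD177. On your assumptions, the autoantibodies still reach the same PR3 and can engage Fcγ receptors as usual, so any shift would need another route.

One possibility is that the Fab kills some cells, lowering output simply because fewer remain to respond. To lower your figure by a fifth, it would have to disable roughly a fifth of the responding cells, and do so early in an exposure lasting only an hour. Fresh neutrophils generally take hours to undergo appreciable apoptosis, and a monovalent Fab has no Fc to recruit complement or effector cells and no means of clustering its target. Rapid necrosis would require something like a toxic contaminant, which there is no reason to expect in a purified preparation at this ordinary concentration.

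The opposite possibility is extra activation, if aggregates or anti-Fab antibodies in the human IgG cross-link the bound Fab. This would need enough cross-linking to rival the anti-PR3 stimulus. Purified monovalent material makes aggregates an unlikely source, and anti-Fab antibodies should be a tiny fraction of 75 µg/ml total IgG. Your healthy-donor IgG wells would reveal a general effect of this kind, although not one peculiar to a single patient. Neither route looks likely to compete with the normal variation between donors.

Your figure should fall close to what the same primed, stimulated cells would produce without Fab, and the nonblocking arm is a reasonable source for it. Report the superoxide dismutase-inhibitable output per cell number over 45 minutes alongside the healthy-IgG background, as a reference for these patient preparations and priming conditions.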